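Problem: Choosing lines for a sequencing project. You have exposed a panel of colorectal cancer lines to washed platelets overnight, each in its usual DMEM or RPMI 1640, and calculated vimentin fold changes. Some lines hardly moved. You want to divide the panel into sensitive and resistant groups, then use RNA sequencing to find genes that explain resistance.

Confirm the groups before paying for sequencing. Medium calcium can suppress the platelet effect, probably through premature activation, and DMEM has about 1.8 mM whereas RPMI has about 0.4 mM before serum. Your resistance genes could therefore reflect culture conditions.

Move the panel into DMEM where possible, and reassay with EGTA pipetted in just ahead of the platelets. Try 0, 1, 1.5, 2, 2.5 and 3.5 mM, with buffer-only and 20 ng/mL TGF-β wells at every level. Read vimentin at 18–20 hours. Select the concentration with the strongest platelet induction that spares attachment, basal expression and TGF-β responsiveness.

In DMEM, about 2 mM is a reasonable first guess, while more than 3 mM can make a sensitive line look resistant. Lines kept in RPMI need their own lower series centered on that medium's calcium. The benefit is not established across lines, so verify it against the wells without EGTA.

Finally, compare untreated vimentin levels before assigning groups, because an already mesenchymal line has little room to rise.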